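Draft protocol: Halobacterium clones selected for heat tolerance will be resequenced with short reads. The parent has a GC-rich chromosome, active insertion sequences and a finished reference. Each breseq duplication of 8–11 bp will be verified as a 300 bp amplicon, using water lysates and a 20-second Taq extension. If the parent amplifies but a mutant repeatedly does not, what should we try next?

Comments: The verification is sized to fit a prediction made from fragments. If that prediction leaves something out, the test can fail precisely where the prediction is wrong. Long repeats are liable to such omission, probably because their reads are absorbed by existing copies.

Here a blank lane might get a real mutation discarded. These lengths match target-site duplications, which breseq can report without the element lying between them. Assume provisionally that the template is a kilobase or so longer than listed.

1. Examine clipped reads and mates for element ends.
2. Repeat the PCR beside the parent, with unique flanking primers and about four minutes of extension.
3. Look for a gain of 0.5–2 kb, occasionally above 3 kb.
4. Sanger-sequence both ends to establish the element, its orientation and the flanking repeats.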